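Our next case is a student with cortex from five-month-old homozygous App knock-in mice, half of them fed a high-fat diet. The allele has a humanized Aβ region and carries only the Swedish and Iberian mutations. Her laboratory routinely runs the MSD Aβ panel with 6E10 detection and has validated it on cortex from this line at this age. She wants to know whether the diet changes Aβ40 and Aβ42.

When would you stop to reconsider the antibody? You would do so if a mutation fell inside its binding site or that of the alternative. Arctic, for instance, lies within the 4G8 epitope. That calls for comparing kits on real extracts and doubting absolute values, although it does not pick the winner. On slender evidence, 4G8 is in fact the more sensitive option in young homozygous Arctic brain.

Now locate her mutations. Swedish sits just before the start of Aβ, and Iberian sits beyond the end of Aβ42. They change how the precursor is cut, but the Aβ40 and Aβ42 released are ordinary human peptides, just like her calibrators. She should go ahead with her usual 6E10 kit and its supplied standards.

She homogenizes the cortex in Tris-buffered saline and spins it at 100,000 g for an hour. The supernatant is her soluble fraction. The pellet goes into 5 M guanidine for three hours to give the insoluble fraction.

Next she loads the plate at the laboratory's established dilutions. With little amyloid, you would expect something like undiluted supernatant and a twentyfold dilution of the guanidine extract. Remember that twentyfold leaves 250 mM guanidine, so the standards for that fraction get the same amount. She runs duplicates, spreads both diets across each plate, and includes the usual control pool. She then confirms that each peptide falls within its quantifiable range and that the routine linearity and recovery checks pass. Anything above range is diluted and repeated.

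Finally, she reads concentrations from the curve, multiplies by the dilution, and converts to amount per gram using extract volume and tissue weight. She compares Aβ40, Aβ42 and their ratio between diets, counting each mouse once. She can take those concentrations in the ordinary way, with no need for a second kit or custom peptides.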